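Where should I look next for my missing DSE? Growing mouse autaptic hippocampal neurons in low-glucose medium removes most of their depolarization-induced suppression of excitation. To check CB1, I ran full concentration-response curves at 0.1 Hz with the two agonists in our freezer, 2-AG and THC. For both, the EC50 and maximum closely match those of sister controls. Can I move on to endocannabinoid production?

**Best answer:** Yes. You would have reason to hesitate if your evidence came only from a high-efficacy agonist such as WIN55,212-2. Its curve, EC50 included, can stay normal despite severe CB1 impairment, probably because it needs few working receptors. But you used the endogenous agonist and a partial agonist, the very ligands that expose such losses. Both work normally, so go ahead and investigate endocannabinoid supply. Labs report mixed results on how these ligands compare, so check that your supply experiments bear out the conclusion.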